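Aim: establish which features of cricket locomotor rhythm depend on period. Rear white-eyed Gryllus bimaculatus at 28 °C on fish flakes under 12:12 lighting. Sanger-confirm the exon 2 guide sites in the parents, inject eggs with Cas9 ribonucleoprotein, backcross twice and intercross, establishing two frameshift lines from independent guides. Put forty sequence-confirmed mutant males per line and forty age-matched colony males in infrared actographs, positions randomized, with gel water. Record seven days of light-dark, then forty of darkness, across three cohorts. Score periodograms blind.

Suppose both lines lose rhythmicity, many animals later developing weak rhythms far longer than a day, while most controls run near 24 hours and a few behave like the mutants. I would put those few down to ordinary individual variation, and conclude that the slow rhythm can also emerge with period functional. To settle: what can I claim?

Two claims are on the table, and I need to weigh them separately. For the mutant phenotype, off-target cutting seems an unlikely explanation, because independent guides give the same result after backcrossing. White eyes, aging and the long confinement could weaken rhythms, but the controls share those conditions and mostly keep time. Randomized positions make a bad corner of the apparatus unconvincing too.

The claim about the unusual controls rests on their having functional period, so I ask how we know that. The mutants were individually sequenced, whereas the controls were simply taken from the colony. Reading the exon 2 guide sites in the parents showed that the guides would match. It says nothing about the rest of the gene, or about these particular males. A closed white-eyed stock has probably passed through a bottleneck and could carry a recessive period defect, and stray carriers from the edited lines are also possible. As a rough illustration, an allele at a frequency of one in five would make one or two of forty males homozygous.

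Could it still be ordinary variation? I would readily accept that for a few inactive or noisy animals. Reproducing the distinctive sequence of arrhythmia followed by a very slow rhythm makes me suspect a shared cause. If those males lack working period, they would support the opposite of your reading. A defect in another clock gene also remains possible.

I would claim, with good confidence, that normal near-24-hour rhythmicity in darkness depends on period, and that weak, slow rhythms can emerge despite its disruption. I would withhold the claim that they also emerge with period functional, because unrecognized mutants among the controls are a real, though unproven, risk. My one addition is to keep the unusual males and characterize their period gene and full transcript alongside normally rhythmic controls. Intact sequence with normal splicing and comparable expression would make your reading defensible. Until then, report them as unexplained.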